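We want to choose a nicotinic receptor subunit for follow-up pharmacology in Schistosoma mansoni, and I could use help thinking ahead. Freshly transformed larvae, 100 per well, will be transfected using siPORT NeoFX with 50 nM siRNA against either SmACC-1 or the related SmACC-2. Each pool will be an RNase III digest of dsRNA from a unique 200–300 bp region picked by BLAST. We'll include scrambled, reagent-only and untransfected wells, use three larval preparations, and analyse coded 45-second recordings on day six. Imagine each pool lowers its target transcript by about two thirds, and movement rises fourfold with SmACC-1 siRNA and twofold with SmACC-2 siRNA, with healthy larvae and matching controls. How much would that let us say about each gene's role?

I'll start with what separates the treated larvae from the scrambled controls, besides loss of the target. An RNase III digest contains many sequences and perhaps some longer fragments, so one scrambled siRNA isn't a perfect match for it. Could that alone raise movement? Each sequence in a pool is dilute, which weakens individual off-target effects, and general toxicity would more likely give sluggish or damaged larvae. With healthy larvae and agreeing controls, a nonspecific twofold to fourfold increase seems unlikely.

Next I wonder whether one pool silences the related subunit, so that the twofold effect is really partial loss of SmACC-1. That would need stretches of near identity about the length of an siRNA, which choosing unique regions should largely exclude. Measuring both transcripts in the same cDNA would check this cheaply, but I wouldn't expect much cross-silencing.

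The comparison between the genes is where I can't assume that things cancel. Equal transcript reductions needn't produce equal protein losses by day six, because the subunits may differ in turnover, spare capacity and accessibility of the cells expressing them. Movement also needn't scale linearly with receptor number. These differences could easily account for a factor of two between phenotypes, although they wouldn't undermine the direction of either effect.

I would conclude that each subunit normally helps restrain larval movement, consistent with a role in inhibitory cholinergic signalling, and that neither is fully compensated for when reduced. I couldn't say that SmACC-1 is twice as important, whether the two share a receptor, whether they act in nerve or muscle, or whether adults behave alike. For follow-up pharmacology, I'd take SmACC-1 first because its larger phenotype gives the better assay window, and keep SmACC-2 as a credible second target or partner subunit.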